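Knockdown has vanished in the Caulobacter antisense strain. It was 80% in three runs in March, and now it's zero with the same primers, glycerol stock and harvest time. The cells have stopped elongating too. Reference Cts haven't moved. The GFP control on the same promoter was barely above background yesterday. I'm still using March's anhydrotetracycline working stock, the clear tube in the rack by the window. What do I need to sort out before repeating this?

Your anhydrotetracycline has almost certainly degraded. It is light sensitive, and a clear tube by a window is a reliable way to destroy it. Losing knockdown, elongation and GFP together points to failed induction, and the steady reference Cts argue against an RNA or qPCR problem.

Discard that tube and make a new stock, preferably from powder, at around 2 mg/mL in ethanol or DMSO. Keep small aliquots at -20°C in amber or foil-wrapped tubes and dilute on the day. Shield induced cultures and plates from light too.

Before spending anything on RNA, split an exponential culture of the GFP control into no inducer, old stock and fresh stock at your March concentration. Run the antisense strain alongside, then check fluorescence and cell length at your usual harvest time.

- If only the fresh stock restores GFP and elongation, you have your answer and can repeat the experiment.
- If neither stock induces GFP, check the dilution arithmetic and try another lot or a neighbouring lab's working aliquot, especially if yours came from an old master stock. Then check for changes in medium or fluorescence settings.
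- If GFP returns but the cells don't elongate, restreak the antisense strain on fresh selective plates, test a few colonies and sequence the promoter and insert. Leaky expression of an antisense that impairs division can select for inactive constructs.

For the repeat, start from a fresh colony, induce at the same OD as in March, and include uninduced and induced empty-vector controls. If you can spare a few extra tubes, try half and double the usual dose, since the old stock may already have lost some potency in March.

From now on, run the GFP strain with each experiment and check it before extracting. Also flag any other experiments that used that tube since March, because they may have been only partly induced.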